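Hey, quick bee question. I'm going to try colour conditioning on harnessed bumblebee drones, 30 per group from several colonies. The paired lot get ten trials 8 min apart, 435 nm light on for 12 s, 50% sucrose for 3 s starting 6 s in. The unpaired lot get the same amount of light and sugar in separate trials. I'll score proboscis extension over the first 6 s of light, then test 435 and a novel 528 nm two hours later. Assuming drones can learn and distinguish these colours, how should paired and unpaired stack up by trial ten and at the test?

The paired drones should be clearly ahead by trial ten, and two hours later they should respond more to 435 nm than to 528 nm. The unpaired drones should stay low throughout and respond little to either colour. As a rough guess, I'd expect half or more of the paired group responding by the end, against a tenth or so of the unpaired, though the plateau depends on motivation and harnessing.

Your scoring window closes as the sucrose arrives, so you're counting anticipation of the reward. Sugar alone can make bees more responsive, but both groups get the same amount, and only in the paired group does light predict it. Ten trials spaced 8 minutes apart should comfortably support a two-hour memory, perhaps with a small decline.

The two wavelengths sit near the peaks of the blue and green receptors, so they should be easy to tell apart. Some paired bees will still extend to 528 nm, because they were never trained against it, but blue should draw more responses.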